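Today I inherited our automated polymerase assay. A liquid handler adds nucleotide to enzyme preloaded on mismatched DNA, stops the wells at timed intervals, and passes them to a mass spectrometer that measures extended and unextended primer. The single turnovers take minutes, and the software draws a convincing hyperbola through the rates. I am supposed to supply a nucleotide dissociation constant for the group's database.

The spectrometer only counts product, so I will enter this midpoint as Km. However slow the reaction, it might overshoot the net Kd by about an order of magnitude. A second nucleotide speeding chemistry could cause that, although the evidence is limited to one system. To find out here, I need an equilibrium titration using enzyme with a fluorescent closure reporter and a dideoxy primer, beginning far below Km. I will then check for primer artifacts by stopped-flow with blocked and normal ends, and require one model to explain both binding and product.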